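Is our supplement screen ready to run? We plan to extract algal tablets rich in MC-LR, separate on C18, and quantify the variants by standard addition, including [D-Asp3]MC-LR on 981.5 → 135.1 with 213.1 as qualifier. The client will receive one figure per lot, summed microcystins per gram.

Most reviewers would ask about suppression by the tablet matrix, which your standard additions address. I paused instead over a small peak being given a single name among many related compounds. Whatever the instrument cannot distinguish is added under that name.

That may well happen here. MC-LR can come with isomers lacking an Adda backbone methyl, which coelute with [D-Asp3]MC-LR and produce both fragments, inflating its individual result.

But the error matters only if someone needs that individual result. These isomers are themselves microcystins and belong in your client's sum. Counting them under a neighbour's name leaves the total essentially unchanged.

Run the screen with the transitions you have. Include the 981.5 peak as summed demethylated MC-LR, add the other variants, and report the total.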